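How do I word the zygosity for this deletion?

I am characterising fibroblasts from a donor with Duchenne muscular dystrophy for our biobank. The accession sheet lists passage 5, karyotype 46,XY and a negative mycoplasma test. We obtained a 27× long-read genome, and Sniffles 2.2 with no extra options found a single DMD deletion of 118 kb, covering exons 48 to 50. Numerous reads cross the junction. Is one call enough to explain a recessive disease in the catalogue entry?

Yes, in this donor it is. Describe the deletion as hemizygous. DMD lies on the X chromosome, outside the regions shared with Y, and the karyotype shows that he has one X.

A lone call deserves more suspicion when the recessive gene is present on two chromosomes, as PRKN is. Sniffles may then get one deletion right but filter out a bigger one on the homologue, because the remaining coverage inside it looks too high relative to its flanks. An affected person can consequently appear to be a carrier. That is when you would leave the genotype open, inspect binned depth and try `--long-del-coverage 1.5`.

Your donor has no homologous copy on which such a deletion could be hiding, and there is nothing to phase. Loss of exons 48 to 50 also disrupts the reading frame, which fits his diagnosis.

Follow your normal cataloguing procedure. Give the reference build and transcript, list the deleted exons, and use the reads crossing the junction to define the coordinates.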